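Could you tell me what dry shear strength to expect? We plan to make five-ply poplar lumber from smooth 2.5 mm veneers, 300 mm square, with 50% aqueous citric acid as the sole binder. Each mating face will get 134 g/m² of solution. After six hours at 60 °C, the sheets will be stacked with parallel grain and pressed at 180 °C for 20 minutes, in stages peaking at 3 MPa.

Wet veneer would be most people's concern, but your six hours of drying takes care of that. I am more interested in your spreading method, which comes from ordinary gluing, although your binder works differently. When a treatment turns a material's own polymers into the adhesive, the surfaces must meet closely, and experience with glue films no longer tells you whether a second coat will help.

Here the acid esterifies the wood itself, and all four joints will have a full coat on each side. In poplar that pairing delaminates severely, so expect separating plies and a misleadingly poor impression of the binder. The evidence is qualitative, and nobody knows whether the placement or the doubled dose is responsible.

Make each joint from one treated face and one bare face. Spray about 12 g of solution on the upper side of each of the lower four sheets, leaving their undersides and the fifth sheet untreated. Mark the sprayed sides, dry as planned, and stack them facing up. With that arrangement, roughly 2.8 N/mm² is a reasonable expectation.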